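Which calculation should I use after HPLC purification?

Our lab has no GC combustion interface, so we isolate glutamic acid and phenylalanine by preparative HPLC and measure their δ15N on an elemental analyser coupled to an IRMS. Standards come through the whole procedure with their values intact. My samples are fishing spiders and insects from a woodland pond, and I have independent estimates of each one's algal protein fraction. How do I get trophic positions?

First subtract 1.89‰ from each spider's Glu−Phe difference, then credit that feeding step as a full level:

TP = 2 + (δ15N_Glu − δ15N_Phe − 1.89 − β) / 7.64

Here β = 3.4f − 8.4(1 − f), where f is your algal fraction and the remainder comes from C3 plants, including leaves rotting in the pond.

The familiar equation, TP = 1 + (δ15N_Glu − δ15N_Phe − β) / 7.64, remains right for your insects. However, it expects about 7.6‰ from every consumer, and spiders appear to supply only a quarter of that. They consequently lose about 0.75 of a level. The cause may be external digestion and guanine accumulation. Because the effect arises in the animal, it applies equally to HPLC and GC data, and good standards cannot reveal it.

Treat 1.89‰ as tentative, with an SD of 1.39‰. You can compare Glu−Phe in spiders and in the lowest prey of the same energy channel to get an approximate upper limit. If your spiders eat other spiders, expect some remaining underestimation.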